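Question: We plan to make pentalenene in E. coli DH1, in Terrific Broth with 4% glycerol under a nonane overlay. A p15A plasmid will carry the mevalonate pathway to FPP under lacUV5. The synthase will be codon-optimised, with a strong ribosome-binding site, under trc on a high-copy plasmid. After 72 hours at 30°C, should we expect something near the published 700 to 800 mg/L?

Best answer: You have installed a whole pathway to deliver an intermediate, and are trusting a single enzyme to remove it because its construct sounds strong. A list of good parts doesn't tell you whether consumption will match supply. When the last step lags, it caps output, and the waiting intermediate can also inhibit earlier steps.

Your intermediate is FPP, and the step at risk is the synthase. Unused FPP inhibits mevalonate kinase, so a shortage of synthase probably slows both ends of the pathway. Expect something nearer 200 mg/L, which you could easily blame on your medium or extraction.

Even with optimised codons and many gene copies, trc can supply too little synthase. Put the gene alone under T7 on a ColE1-type plasmid, and move to DH1(DE3), since plain DH1 has no T7 RNA polymerase. Leave the upstream pathway on p15A under lacUV5. Run the trc version in that same host, try several IPTG levels, and sample at 24, 48 and 72 hours.

For pentalenene synthase, expect T7 to give roughly three times the titre. If you later change enzymes, repeat the comparison, because the plant α-isocomene synthase gains only about a fifth.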